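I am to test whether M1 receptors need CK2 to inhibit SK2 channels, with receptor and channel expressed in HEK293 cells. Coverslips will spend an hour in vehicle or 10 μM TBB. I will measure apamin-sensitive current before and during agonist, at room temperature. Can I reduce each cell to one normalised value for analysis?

Dividing by a drug-treated baseline gives me pause, because a blocker that disturbs another contributor to the signal can fake a specific effect. The calcium chelator BAPTA-AM, for instance, can stall general cellular recycling and so exaggerate calcium's particular role in mitochondrial disposal.

In slices, TBB can prolong EPSPs independently of SK, masking an agonist that still inhibits the channels. Reports vary, so I would check for that if I were measuring decay.

But that error needs a synaptic potential in the readout. My cells have no synapses, and apamin subtraction isolates SK current. I will calculate the fraction remaining in each cell as usual, and compare TBB with vehicle using confidence intervals.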